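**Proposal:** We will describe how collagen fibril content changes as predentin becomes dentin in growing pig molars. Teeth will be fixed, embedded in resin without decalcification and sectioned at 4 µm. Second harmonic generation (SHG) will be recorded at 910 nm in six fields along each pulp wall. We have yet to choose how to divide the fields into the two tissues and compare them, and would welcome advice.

**Review:** The comparison crosses a boundary at which several properties change together. When a signal depends on how molecules are arranged and what they are embedded in, as well as on their number, the region with less of a structure can return more light.

Here the boundary is the arrival of mineral, and forming lamellar bone gives grounds for caution. In thin undecalcified sections, its deep, unmineralized osteoid gives stronger SHG than the adjacent mature bone, although it has far fewer fibrils. Its molecules seem to be aligned already, and mineral may weaken the signal from bone. This rests on little evidence and need not hold in teeth. If it does, assigning the brightest matrix to dentin would shift the boundary toward the pulp, and intensity could misrank fibril content.

I recommend defining the tissues by mineral. Image both in one frame, unstained, setting the gain so that predentin does not saturate. Then obtain a backscattered electron image of the same section. Register on internal features, such as distinctive tubules, because unmineralized matrix may vanish in backscatter and leave a false edge. Calculate (predentin − background)/(dentin − background) for neighbouring areas of similar collagen orientation. A ratio above one would indicate the ordering seen in bone. Whatever its value, base statements about fibril content on transmission electron microscopy.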